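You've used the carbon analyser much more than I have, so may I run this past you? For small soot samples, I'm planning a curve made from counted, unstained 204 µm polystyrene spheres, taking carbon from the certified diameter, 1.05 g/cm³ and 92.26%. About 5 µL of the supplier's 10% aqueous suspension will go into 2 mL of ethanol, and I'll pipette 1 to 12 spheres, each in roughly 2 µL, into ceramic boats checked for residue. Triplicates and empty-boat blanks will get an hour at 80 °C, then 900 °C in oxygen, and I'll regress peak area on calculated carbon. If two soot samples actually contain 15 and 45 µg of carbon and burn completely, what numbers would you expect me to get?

My first thought is that you should get about 15 and 45 µg. A 204 µm sphere has a volume of 4.45 × 10⁻⁶ cm³, so it weighs 4.67 µg and contains 4.31 µg of carbon. Your curve runs from 4.3 to about 52 µg, with the samples at roughly 3.5 and 10.5 spheres. Fully burned, polystyrene and soot give the same CO₂ per microgram of carbon.

What could spoil that is carbon arriving with each sphere, because it would steepen the slope, escape the empty-boat blanks and make the soot read low. The ethanol is the big one, at roughly 800 µg of carbon per 2 µL. But that droplet evaporates within minutes at 80 °C, and ethanol barely swells polystyrene, so very little should remain after an hour. The polymer itself is stable at that temperature.

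Then there's the supplier's surfactant, which wouldn't evaporate. Suppose, generously, that it makes up 1% of the suspension. Your 5 µL would bring 50 µg into 2 mL, leaving 0.05 µg in each droplet. Even if that were all carbon, it would be only about 1% of a sphere. The 400-fold dilution takes care of it.

Neither is large enough to shift the curve meaningfully. I'd expect about 15 and 45 µg, give or take a few percent from sphere size and instrument scatter.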